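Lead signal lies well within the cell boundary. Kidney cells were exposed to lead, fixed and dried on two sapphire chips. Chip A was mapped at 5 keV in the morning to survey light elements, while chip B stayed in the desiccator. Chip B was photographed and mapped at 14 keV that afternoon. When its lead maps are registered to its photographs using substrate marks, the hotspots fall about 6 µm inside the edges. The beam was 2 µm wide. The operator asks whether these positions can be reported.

Yes, report them in the normal way. A similar picture can be misleading when the very same cell has been outlined at 5 keV before its label is mapped. That exposure can shrink fixed, dried material, bringing peripheral label inward in a way that substrate marks cannot correct. The remedy there is to acquire the high-energy map first.

Here, the morning's exposure went to chip A. The cells on chip B were in the desiccator, and the lead scan was their first time in the beam. Low-energy damage therefore cannot account for their hotspots, whatever the order of entries in the day's log.

Fit the Pb Lα peak, keep the existing registration, and measure from each hotspot to the photographed edge. A distance of three beam widths is resolved. As with any flat map, state that it gives lateral position and does not establish depth.

If chip B later needs a 5 keV outline, photograph it again afterwards to check for size changes, since shrinkage appears at some facilities and not at others.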